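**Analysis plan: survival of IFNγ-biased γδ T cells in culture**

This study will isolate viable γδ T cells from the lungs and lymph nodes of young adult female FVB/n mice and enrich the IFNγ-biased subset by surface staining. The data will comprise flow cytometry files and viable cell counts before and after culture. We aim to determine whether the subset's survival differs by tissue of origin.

We will use CD27⁺ as the candidate sort gate, with no NK1.1 restriction, subject to a cytokine pilot. The customary NK1.1⁺ gate would probably give us survival data for the wrong population. It favors CD27⁺, IFNγ-biased cells in C57BL/6J, whereas in FVB/n it favors CD27⁻, IL-17-biased cells. Evidence for this is limited to one colony, so both markers will be assessed in ours.

**Pilot.** Pooled cells from each tissue will receive PMA, ionomycin and brefeldin A for three hours before joint staining for CD27, NK1.1, IFNγ and IL-17A. Fluorescence-minus-one controls will set boundaries, and unstimulated cells will show background and marker shifts. A reversed pattern in C57BL/6J controls will prompt a review of staining and gating.

**Acceptance.** For each cytokine, we will divide the producer frequency among marker-positive cells by that among all live CD3⁺ TCRδ⁺ cells. The ratio must exceed 1 for IFNγ and fall below 1 for IL-17A.

**Decision.** Because purity and recovery have not been established for this sort, fractions will be described as enriched. CD27⁺ sorting will proceed in each tissue that meets both criteria.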